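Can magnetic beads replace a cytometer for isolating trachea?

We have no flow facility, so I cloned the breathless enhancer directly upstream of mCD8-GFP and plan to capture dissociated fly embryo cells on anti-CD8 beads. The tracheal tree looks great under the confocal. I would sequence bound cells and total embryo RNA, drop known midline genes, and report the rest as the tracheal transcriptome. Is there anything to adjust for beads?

Best answer: Beads share a cytometer's blind spot, in that they capture tagged cells regardless of anatomy. The breathless enhancer can drive expression in amnioserosa, lateral ectoderm and endoderm, so dropping midline genes will still leave a mixed transcriptome. With fluorescence sorting, this label may give merely a doubling of trachealess. I cannot give you a figure for beads, so measure it before sequencing.

Turn the confocal gain up, scan right through embryos of each age you collect, and note every GFP-positive tissue. Next, run small captures with increasingly stringent washes. Calculate bound-to-whole-embryo qPCR ratios for trachealess, single-minded, markers for the other tissues you noted, and twist for untagged mesoderm.

Residual twist points to nonspecific carryover, which washing may reduce. An amnioserosa marker keeping pace with trachealess points to properly tagged cells that you never wanted. In that case, drive the tag from another enhancer and validate it the same way.

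Should you keep this construct, describe the fraction as reporter-positive and locate interesting transcripts by in situ hybridisation.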